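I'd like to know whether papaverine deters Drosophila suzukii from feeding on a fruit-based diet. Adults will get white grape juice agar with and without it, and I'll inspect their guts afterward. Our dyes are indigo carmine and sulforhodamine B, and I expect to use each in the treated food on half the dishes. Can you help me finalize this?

Half your dishes would put indigo carmine together with papaverine. In Drosophila sucrose-agarose assays, that blue appears to grow fainter with time, which could hide treated meals. It is uncertain whether juice agar behaves likewise.

To check your diet, photograph blue droplets from one batch with and without your highest dose, fresh and after normal storage plus assay time. Paler blue with papaverine means the food is affected, though photographs cannot reveal loss inside the gut. Meanwhile, make papaverine food red and untreated food blue throughout, and estimate color preference on papaverine-free dishes offering both dyes.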